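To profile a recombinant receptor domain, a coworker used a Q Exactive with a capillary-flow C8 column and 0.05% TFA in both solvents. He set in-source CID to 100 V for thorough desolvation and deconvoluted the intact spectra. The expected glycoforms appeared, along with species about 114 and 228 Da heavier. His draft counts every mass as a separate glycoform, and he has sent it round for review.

That count would overstate glycan diversity, because the extra masses fit TFA adducts. Exactive-family instruments can retain these despite maximum in-source CID, while the gentlest collision-cell activation can remove most of them. He should rerun with All Ion Fragmentation at minimum energy. If separation permits, he should also substitute 0.05% difluoroacetic acid for all the TFA, since dilution or blending leaves adducts. Evidence across instruments is thin, so paired on/off runs should confirm that the 113.993 Da satellites shrink without extra sialic acid loss (291.095 Da) before he recounts.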